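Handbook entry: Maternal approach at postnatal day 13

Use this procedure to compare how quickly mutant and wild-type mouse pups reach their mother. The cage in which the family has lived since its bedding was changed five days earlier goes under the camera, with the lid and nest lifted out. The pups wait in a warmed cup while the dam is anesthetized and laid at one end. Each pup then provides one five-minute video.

1. Use the floor as it is. Pups this age may freeze on entirely clean bedding and then need soiled home bedding mixed in, but this cage already smells familiar throughout.
2. Level the bedding and keep the warmed dam in a fixed position, so that every pup faces the same route.
3. Release each pup at the opposite end and time its arrival. Censor non-arrivals at five minutes, because they might have arrived later.
4. Compare genotypes as usual, accounting for litter because siblings are not independent.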